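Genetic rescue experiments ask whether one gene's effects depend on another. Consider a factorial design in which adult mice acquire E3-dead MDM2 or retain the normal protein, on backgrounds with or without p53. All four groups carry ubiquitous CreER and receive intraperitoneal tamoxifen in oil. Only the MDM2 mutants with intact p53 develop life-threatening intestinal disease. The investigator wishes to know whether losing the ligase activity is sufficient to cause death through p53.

The rescue establishes that the injury requires p53, but leaves its trigger unidentified. Stabilized p53 may be tolerated until a further stress activates it, and an abdominal bolus of tamoxifen in oil appears able to supply that stress. Removing p53 would prevent this injury too. Because every group shares the procedure, no comparison among them can measure its contribution.

Delivery must therefore become a factor in the design. Under an approved protocol, allocate mutants with intact p53, and their controls, to equal intraperitoneal or subcutaneous doses. Track body mass daily and sample intestine at days 5 and 10, or earlier at humane endpoints. Establish similar recombination by allele-specific PCR, preferably with a reporter, and confirm that p53 accumulates. Retest long-term survivors, since unswitched cells can replace mutant ones.

Disease confined to the intraperitoneal arm means the genotype alone is insufficient to kill. Experience with this effect is narrow, and the roles of oil, local tamoxifen and absorption speed remain unresolved, so begin with small groups.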